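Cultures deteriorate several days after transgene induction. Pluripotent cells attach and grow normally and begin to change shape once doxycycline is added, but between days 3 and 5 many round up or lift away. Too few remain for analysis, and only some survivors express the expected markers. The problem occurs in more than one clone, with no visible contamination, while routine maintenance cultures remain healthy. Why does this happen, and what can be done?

Most likely, the cells are changing identity while the medium and coating no longer support them. Death after a shape change in several clones fits this, although excessive transgene expression can look similar.

- The emerging cells may lack survival signals. Switch to lineage medium around day 1 or 2, with appropriate factors, such as VEGF for endothelium or BDNF and NT-3 for neurons.
- Expression may be too strong or prolonged. Try 0.1, 0.3 and 1 µg/mL doxycycline, and compare a 48-hour pulse with continuous treatment.
- Attachment may be failing. Replate on day 2 or 3 onto a lineage-appropriate matrix with 10 µM Y-27632 overnight, then feed gently.
- Density may be wrong. Try half and double your usual seeding, since sparse cells die and crowded sheets peel.

Test the floating cells with trypan blue as soon as lifting begins. Live floaters point to adhesion, while dead ones favor medium or dose. Then cross the three doses with both media on one plate, including uninduced cells and doxycycline-treated parental cells to check for drug toxicity. Omit selection antibiotics, since resistance can fall during differentiation.

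Sample on days 2, 3 and 5, and judge by marker-positive cells per well, because percentages mislead after heavy death. If losses persist, pattern the cells toward the right germ layer before inducing.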